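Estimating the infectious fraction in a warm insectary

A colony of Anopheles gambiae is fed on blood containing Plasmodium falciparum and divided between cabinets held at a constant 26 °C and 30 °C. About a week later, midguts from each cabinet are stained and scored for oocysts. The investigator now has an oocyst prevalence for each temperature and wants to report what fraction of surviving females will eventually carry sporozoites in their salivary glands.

Most people would report oocyst prevalence itself, assuming that established infections always mature. That works at 26 °C, but heat keeps damaging parasites after establishment. Above 28 °C, the share of oocyst-positive females that ever become gland-positive drops steeply, to roughly one in seven at 30 °C.

Calculate the eventual infectious fraction as O × C, where O is oocyst prevalence and C is this conversion probability. Estimate C for each cabinet by dissecting glands until prevalence levels off, then dividing that plateau by O. Otherwise, borrow a laboratory value for the matching temperature, carrying its uncertainty forward.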